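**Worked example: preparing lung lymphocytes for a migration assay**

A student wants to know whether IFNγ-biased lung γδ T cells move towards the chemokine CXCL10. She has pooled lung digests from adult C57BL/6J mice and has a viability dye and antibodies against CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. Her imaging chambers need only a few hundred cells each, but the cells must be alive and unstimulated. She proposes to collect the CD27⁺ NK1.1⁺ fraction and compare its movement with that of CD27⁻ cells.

The donors are C57BL/6J, and in this strain NK1.1 is higher on CD27⁺, IFNγ-biased γδ T cells. Background matters because the association reverses in FVB/n, where NK1.1 favours CD27⁻, IL-17-biased cells, especially the abundant Vγ6⁺ subset of the lung. With FVB/n donors, one would collect CD27⁺ cells without requiring NK1.1. The student's mice present no such difficulty, and she should use the conventional gate she has proposed.

1. Confirm that the pool is large enough. Budget roughly 5,000 sorted γδ T cells per lung, of which only a minority will be CD27⁺ and fewer will carry both markers.
2. Block Fc receptors and stain the suspension in the cold. Prepare single-stain compensation controls and fluorescence-minus-one controls for CD27 and NK1.1.
3. Select lymphocytes by scatter, exclude doublets and dead cells, and gate CD45⁺ CD3⁺ TCRδ⁺ events. This excludes NK cells and αβ NKT cells, which also carry NK1.1.
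4. Place the CD27 and NK1.1 boundaries using the controls. Collect double-positive cells into cold complete medium, with CD27⁻ cells in a second tube as the IL-17-biased comparison.
5. Rerun a small sample to check purity. The double-positive fraction should hold few CD3-bright, PD-1-high events, which would suggest Vγ6⁺ carryover.
6. Treat spare aliquots with PMA, ionomycin and brefeldin A for three hours, then fix, permeabilise and stain for IFNγ and IL-17A.
7. Let the remaining cells recover in warm medium, load equal numbers into the chambers, and track each population with and without a CXCL10 gradient.

Surface markers enrich for a function without guaranteeing it in every cell, and some CD27⁻ cells also express Ifng. The student should therefore report the exact gate and describe the collected population as IFNγ-biased. Her design needs no alteration.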